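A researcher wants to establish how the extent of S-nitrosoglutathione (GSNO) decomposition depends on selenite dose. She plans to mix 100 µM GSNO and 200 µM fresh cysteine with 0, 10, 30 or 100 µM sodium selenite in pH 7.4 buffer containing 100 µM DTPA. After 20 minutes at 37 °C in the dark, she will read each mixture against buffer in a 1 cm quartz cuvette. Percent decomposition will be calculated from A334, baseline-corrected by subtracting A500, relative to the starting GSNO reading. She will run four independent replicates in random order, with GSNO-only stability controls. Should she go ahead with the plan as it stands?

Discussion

Start with the size of the signal. GSNO has an extinction coefficient near 900 per molar per centimetre at 334 nm, so 100 µM gives an absorbance of about 0.09. An interference of just 0.009 therefore shifts the calculated decomposition by ten percentage points.

Background loss is reasonably handled. Darkness prevents photolysis, DTPA suppresses copper catalysis, and the stability controls reveal spontaneous decay. Cysteine will also accept the nitroso group from GSNO, but the resulting nitrosocysteine absorbs similarly, and the exchange occurs at zero selenite too. This makes the reading one of total nitrosothiol without itself creating a dose trend.

Next consider what the selenite becomes during those 20 minutes. Thiols reduce it through a selenotrisulfide, which at pH 7.4 can break down to red elemental selenium. At four thiols per selenium, 200 µM cysteine could yield up to 50 µM, or about 4 µg/mL, as a colloid. Such particles absorb and scatter in the near ultraviolet. Even an effective coefficient of 500 per molar per centimetre would contribute 0.025, more than a quarter of the starting signal, and the amount formed would vary with selenite dose.

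Subtracting A500 would remove a flat offset, but colloidal selenium attenuates much more strongly at 334 nm than at 500 nm. The remainder would count as surviving GSNO, potentially flattening or reversing the curve. Replication cannot remove that bias, and GSNO-only controls contain no selenium. A cysteine and selenite blank is also imperfect, because GSNO changes thiol consumption and hence how much colloid forms.

She should therefore change the readout before proceeding, keeping the incubations but measuring the resolved GSNO peak by reversed-phase HPLC. Each sample should have its thiols quenched with N-ethylmaleimide at 20 minutes so that reaction stops in the queue, and be ultrafiltered before injection. The exact size of the optical error is uncertain, but the risk is high that it would distort the very dose dependence she wants to establish.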